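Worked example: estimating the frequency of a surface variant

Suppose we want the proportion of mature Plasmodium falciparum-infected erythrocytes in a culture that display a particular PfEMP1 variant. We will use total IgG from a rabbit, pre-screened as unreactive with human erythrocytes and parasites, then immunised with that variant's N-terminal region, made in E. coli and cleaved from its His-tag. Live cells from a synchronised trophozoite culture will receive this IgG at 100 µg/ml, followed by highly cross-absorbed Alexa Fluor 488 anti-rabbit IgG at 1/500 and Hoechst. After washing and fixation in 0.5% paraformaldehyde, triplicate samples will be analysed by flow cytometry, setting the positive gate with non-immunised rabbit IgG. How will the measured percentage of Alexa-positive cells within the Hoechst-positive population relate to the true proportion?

Let's follow the signal from the cell outward. PfEMP1 presents its N-terminal region on the trophozoite surface, and because we stain live cells, IgG cannot reach the internal pool. Fixation comes after washing, so it retains label without exposing new targets.

Could the IgG land elsewhere? It would have to lift an appreciable share of variant-negative cells over our gate. The rabbit was pre-screened, the tag was removed, and antibodies to E. coli contaminants have no obvious target here. Recognition of another PfEMP1 is possible, but these surface epitopes are largely variant-specific. Non-immune IgG at the same concentration accounts for general stickiness, so we expect few false positives.

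Where could we lose true positives? Agglutination could merge several into one event, but infected cells are normally a small minority among uninfected ones, and this should be minor in a dilute, well-resuspended sample. At the final count, Hoechst excludes uninfected erythrocytes but includes residual rings, which display no PfEMP1. With good synchrony that costs little: 5% rings would turn a true 60% into 57%.

We should therefore find that the Alexa-positive percentage closely approximates the true proportion of mature infected cells displaying the variant, perhaps reading a few points low because of young or dim cells.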